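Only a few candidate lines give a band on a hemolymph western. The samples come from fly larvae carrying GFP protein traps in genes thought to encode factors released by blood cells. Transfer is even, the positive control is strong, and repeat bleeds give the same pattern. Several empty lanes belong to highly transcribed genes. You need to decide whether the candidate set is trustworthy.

The assay may be responsible. Lost tags, disturbed secretion and background can hide half or more of circulating proteins, and one strong control cannot reveal this. Estimates are scant, so obtain your own. Run at least five similarly trapped, known hemolymph proteins under identical conditions, covering your candidates' abundance, size and processing. The fraction missed is your false-negative rate. Multiply the fraction detected by your number of candidates, and suspect the set, or overly easy controls, if confirmations fall well below that. Record empty lanes as inconclusive, because high transcription need not predict detection.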